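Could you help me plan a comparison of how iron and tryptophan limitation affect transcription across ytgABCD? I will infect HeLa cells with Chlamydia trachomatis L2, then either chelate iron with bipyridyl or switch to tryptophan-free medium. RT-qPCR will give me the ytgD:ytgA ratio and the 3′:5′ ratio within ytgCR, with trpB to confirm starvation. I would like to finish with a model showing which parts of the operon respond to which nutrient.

Add an arm with 120 µM indolmycin in tryptophan-free medium. Withdrawal alone strongly induces trpB without lowering the ytgCR ratio, whereas indolmycin and interferon-gamma both lower it. Your present design could therefore produce a model that wrongly makes ytgCR indifferent to tryptophan.

Run replete, withdrawal and withdrawal-plus-drug cultures together from 8 to 28 hours after infection, and give the iron arm a time-matched control. Measure trpB and both ratios in the same RNA, with the ytgCR amplicons flanking its three consecutive tryptophan codons. Use ctl0174 as the negative control, since this drug regimen also polarizes ompA.

Keep the two ratios separate in your model. After indolmycin, inhibiting Rho with bicyclomycin restores ytgD:ytgA but not the ratio within ytgCR, so their mechanisms differ, and their starvation thresholds might too.

If neither tryptophan treatment lowers the ytgCR ratio, troubleshoot before comparing nutrients. If both do, medium alone will serve for that response. If withdrawal raises trpB but only the drug lowers the ratio, compare iron limitation against the indolmycin arm.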